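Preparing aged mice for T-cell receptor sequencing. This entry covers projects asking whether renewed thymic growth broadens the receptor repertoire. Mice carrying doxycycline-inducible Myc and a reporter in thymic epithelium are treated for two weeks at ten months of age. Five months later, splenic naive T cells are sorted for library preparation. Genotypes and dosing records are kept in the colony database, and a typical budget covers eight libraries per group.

Induced mice are a mixture: roughly one in three regrows its thymus, while the rest resemble aged controls despite equal reporter expression.

1. Induce at least 24 transgenics for eight responders, and preferably over 30, because the yield varies by chance. The rate rests on little evidence, so record your own.
2. Scan spare young, aged and induced mice by ultrasound, then count their thymic cells. Regress count on volume, because the scan sees only the upper thymus.
3. Fix a volume cutoff, such as that predicting 1.5 times mean aged-control cellularity. Test it in additional mice to learn how often it misclassifies.
4. Scan all study mice and assign groups before collecting spleens, so that results cannot influence the labels.
5. Sequence enlarged transgenics, unenlarged transgenics, doxycycline-treated littermates and young mice as separate groups. Eight transgenics chosen by genotype would include only about three responders.
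6. Count splenic naive T cells, since recovery may be partial.
7. Report baseline health, the response fraction and a pooled genotype comparison weighted by that fraction, because regrowth is not randomized.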